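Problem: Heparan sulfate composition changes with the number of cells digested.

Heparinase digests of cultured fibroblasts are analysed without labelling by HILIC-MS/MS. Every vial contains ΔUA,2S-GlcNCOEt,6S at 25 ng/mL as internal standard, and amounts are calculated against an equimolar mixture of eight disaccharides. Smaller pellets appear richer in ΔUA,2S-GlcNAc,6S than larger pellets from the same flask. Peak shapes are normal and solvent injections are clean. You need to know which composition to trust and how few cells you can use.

The internal standard stays at one concentration while the analytes fall with cell number, so any signal it contributes matters more as pellets shrink. ΔUA,2S-GlcNAc,6S resembles it most and is therefore the first suspect. Solvent injections cannot reveal this background because they lack the spike.

1. Before any concentrated standards, run solvent followed by replicate blanks containing only internal standard. Extract the transitions for all eight analytes. This is the decisive check.
2. Repeat at several spike concentrations. Background that scales with the spike originates there.
3. Compare that peak with authentic analyte. Matching retention and fragment ratios suggest an impurity, which higher resolution cannot remove. Reduce the spike or change the lot or standard. If the peak follows the internal standard's retention, suspect co-isolation or in-source products and adjust the isolation window, fragments or gradient.
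4. Adopt the lowest spike that gives precise areas, at the same final concentration in samples and calibrants.
5. Calculate R as summed analyte fragment area divided by internal standard area. Fit R against amount, including several levels from 0.025 to 0.25 pmol. Look for a positive intercept or low-end plateau before correcting anything.
6. With s as the standard deviation of R in spiked blanks, estimate the detection limit as 3.3s/slope and the quantification limit as 10s/slope. Confirm both with replicate low standards, and use enough cells to exceed them.
7. For single-point calibration, use amount = calibrant amount × (R_sample − R_blank)/(R_calibrant − R_blank). Keep the calibrant well above background and call the results semi-quantitative. Report signals indistinguishable from the spiked blank as not detected.

This analyte may need around tenfold more material than even the fragile trisulfated species. That estimate has limited support and the mechanism is unsettled, so recheck whenever the lot, spike or instrument changes. If spiked blanks are clean, investigate sulfate loss, adducts, adsorption and matrix suppression.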